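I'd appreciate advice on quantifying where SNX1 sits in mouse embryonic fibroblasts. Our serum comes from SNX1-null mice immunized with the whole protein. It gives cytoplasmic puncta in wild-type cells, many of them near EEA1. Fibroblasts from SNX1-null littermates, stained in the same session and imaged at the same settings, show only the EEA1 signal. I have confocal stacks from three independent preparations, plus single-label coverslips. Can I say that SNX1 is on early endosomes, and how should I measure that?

Yes, provided the overlap holds up. Serum from a knockout animal can recognize a paralog such as SNX2, which can supply convincing staining where the target is scarce. Your puncta vanish in matched SNX1-null cells, however, so that concern does not apply, and you can read them as SNX1.

Proceed with ordinary colocalization. Check bleed-through on the single-label coverslips, subtract background and segment both channels consistently. Calculate the fraction of SNX1 puncta overlapping EEA1, estimate chance overlap by shifting one channel within the cytoplasm, and report each preparation as one replicate.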